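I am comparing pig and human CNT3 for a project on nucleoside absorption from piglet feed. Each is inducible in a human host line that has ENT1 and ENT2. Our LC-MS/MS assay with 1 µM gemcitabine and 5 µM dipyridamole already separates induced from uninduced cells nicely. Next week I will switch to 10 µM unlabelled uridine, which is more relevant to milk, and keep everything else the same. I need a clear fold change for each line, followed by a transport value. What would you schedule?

Spend the first day choosing the inhibitor again, because success with gemcitabine does not carry over to uridine. Dipyridamole can widen a gemcitabine ratio yet cut a uridine ratio to around half, as the uninduced cells end up holding several times more uridine. They make this nucleoside themselves, and your detector cannot distinguish theirs from yours. Trapping is a plausible cause but has not been demonstrated, and the evidence covers only one cell system.

For each line, test 50 nM nitrobenzylthioinosine (NBMPR), 5 µM dipyridamole and no inhibitor, with and without induction. Pair every combination with a uridine-free dish, where a rise with inhibitor would point to endogenous material. After 10 minutes, wash four times in ice-cold buffer and extract with methanol.

Rank the conditions by induced rate over uninduced rate, leaving blanks in. NBMPR is the likely winner because it blocks ENT1 without much raising the control.

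Finally, run a time course using the same chosen condition in both lines. Within the linear period, report clearance as (induced rate − uninduced rate)/uridine concentration.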